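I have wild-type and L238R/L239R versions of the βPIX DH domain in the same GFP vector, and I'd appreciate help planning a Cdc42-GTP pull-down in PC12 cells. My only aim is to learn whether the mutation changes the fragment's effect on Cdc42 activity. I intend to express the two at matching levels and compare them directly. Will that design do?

Yes, that design answers your question. Trouble arises when the dead fragment is taken to represent unperturbed or inhibited cells, because overexpressing it raises active Cdc42 in PC12 cells. Results vary between laboratories, so anyone using it that way should check it against the tag alone in their own cells. You are asking only what the mutation changes. Any effect that the fragments share lies outside that question, which makes wild-type versus mutant the right comparison.

1. Plate cells from one passage at equal density, so that both groups begin in the same condition.
2. Transfect the two plasmids side by side. Use a pilot anti-GFP blot, normalised for loading, to find conditions that give matching expression, and confirm that similar fractions of cells fluoresce.
3. Keep the medium, any stimulation and the time to harvest identical.
4. Lyse the cells in cold, magnesium-containing assay buffer with protease inhibitors. Clear the lysates promptly, because Cdc42 continues to hydrolyse GTP after lysis.
5. Equalise the protein concentrations and set aside some of each lysate as input.
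6. Incubate equal amounts of lysate in the cold with beads carrying the PAK p21-binding domain. Wash them and elute in sample buffer.
7. Blot the eluates and inputs for Cdc42, keeping the signals within the linear range. Probe the inputs for GFP too, to confirm matching expression in that run.
8. Divide pulled-down Cdc42 by total Cdc42 for each sample, then divide the mutant value by its paired wild-type value.
9. Repeat with independent transfections. Calculate the mean and confidence interval of the log ratios, and convert them back to ratios.

A ratio reliably below one means that Cdc42 activity is lower with the mutant than with the wild-type, and a ratio reliably above one means it is higher. Go ahead with your two constructs, and report that ratio and its interval as the effect of the mutation.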